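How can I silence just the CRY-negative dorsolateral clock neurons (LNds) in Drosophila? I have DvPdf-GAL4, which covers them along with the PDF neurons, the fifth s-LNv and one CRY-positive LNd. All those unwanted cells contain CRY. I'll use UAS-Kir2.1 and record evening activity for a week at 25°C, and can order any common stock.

Best answer: You'll be defining your cells as whatever remains after others are taken away. Anything that the removal misses then joins the remainder unnoticed. This happens in developing mouse cortex, where small tracer injections miss the earliest-born neurons, and classifying by lack of label assigns them to the wrong projection class.

Your natural choice, Cry-GAL80, has such a gap. You would silence PDF neurons too, and blame the LNds for the consequences.

With this driver, one Cry-GAL80 copy removes the fifth s-LNv and the CRY-positive LNd, but spares the four PDF-positive small ventrolateral neurons (s-LNvs) despite their CRY, probably because GAL4 outweighs the repressor there. Add Pdf-GAL80 as well, since it does block this driver in PDF neurons. Image the final combination with GFP beside siblings lacking GAL80, co-staining for PDF and CRY. You should see about three CRY-negative LNds per hemisphere and no GFP in the PDF-positive dorsal projection. Confirm both before recording, because retention in those LNds is less well documented.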